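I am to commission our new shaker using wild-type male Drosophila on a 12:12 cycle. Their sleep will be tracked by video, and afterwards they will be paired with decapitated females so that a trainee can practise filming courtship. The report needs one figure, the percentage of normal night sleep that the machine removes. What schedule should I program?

The natural choice is dusk to dawn, but a single window followed by a morning behavioural test can understate what a treatment does. After twelve dark hours of shaking, males court about normally, possibly because of dawn arousal. A later window reduces courtship, and sixteen hours impair it badly.

That would mislead me only if I judged the machine by courtship. These males may well court vigorously, but my figure comes from recordings that end before they meet a female.

I will record an undisturbed baseline night, shake from lights-off to lights-on at 15 seconds per minute, and report the percentage of baseline sleep lost.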